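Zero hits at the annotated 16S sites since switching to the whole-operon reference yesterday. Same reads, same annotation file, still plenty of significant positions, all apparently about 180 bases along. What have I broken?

Probably nothing but the coordinates. Your annotation counts from the first base of mature 16S, whereas the operon reference most likely starts about 180 bases upstream, in the leader. That would move every real hit by the same amount.

Align your old 16S reference to the operon to get the exact offset. If mature 16S starts at operon position 181, for example, add 180 to every 16S annotation, including both start and end in a BED file. Change the sequence name to match the new FASTA header too, then rerun the overlap. You shouldn't need to remap or repeat the modification calling.

Check a landmark near each end, such as m7G527 and the dimethyladenosines at 1518 and 1519 if this is E. coli. If everything is still one base out, you are probably mixing zero-based BED with one-based positions. If the offset changes along the gene, the operon copy has indels relative to your old reference, so transfer the sites through the alignment. Hits scattered within a couple of bases of a site are normal for nanopore data, since several nucleotides contribute to the signal.

Any 23S and 5S annotations will need their own offsets. If you only need the mature rRNAs, going back to separate references is simpler and keeps the conventional numbering.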